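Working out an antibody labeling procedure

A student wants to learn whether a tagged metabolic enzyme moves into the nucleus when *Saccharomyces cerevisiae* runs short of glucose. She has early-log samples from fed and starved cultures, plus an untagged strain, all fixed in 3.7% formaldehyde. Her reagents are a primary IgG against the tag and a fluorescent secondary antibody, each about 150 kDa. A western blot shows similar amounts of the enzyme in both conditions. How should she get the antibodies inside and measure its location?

A hasty stain of undigested cells would show dark interiors and wrongly suggest that the enzyme was absent. Skipping digestion makes sense when Xfect peptide carries proteins into living *S. cerevisiae* or *Candida utilis*, where intact cells load about as well as spheroplasts. These samples, however, are fixed. Free antibodies must reach their targets by diffusion, so the customary wall digestion is right.

The procedure follows from how the image forms. At each position, approximately:

Signal = background + k × antigen amount × fraction reached by antibody.

Here k represents labeling and detection efficiency. The wall and membranes hold the accessible fraction near zero. For brightness to report antigen, she must open both barriers and then measure background.

1. Wash out the fixative and suspend the cells in 0.1 M potassium phosphate, pH 7.5, containing 1.2 M sorbitol to help preserve their shape.
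2. Add Zymolyase with a reducing agent and incubate at 30°C. Check by phase contrast every few minutes, stopping when most cells look dull gray. Pale ghosts indicate overdigestion.
3. Wash gently in the sorbitol buffer and settle the cells onto polylysine-coated slides.
4. Open the membranes with methanol for six minutes and acetone for 30 seconds, both at −20°C.
5. Block with 1% BSA in PBS for 30 minutes to lower background.
6. Apply primary antibody overnight at 4°C and wash. Apply secondary antibody for an hour in darkness and wash again.
7. Mark nuclei with DAPI, mount, and image every sample with identical, nonsaturating settings.
8. Subtract the corresponding background of the untagged strain from the mean nuclear and cytoplasmic intensities, then divide nuclear by cytoplasmic signal for each cell.

The constant k cancels in this ratio, as does accessibility if both compartments are equally open. A consistently higher ratio in independently starved cultures supports movement into the nucleus.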